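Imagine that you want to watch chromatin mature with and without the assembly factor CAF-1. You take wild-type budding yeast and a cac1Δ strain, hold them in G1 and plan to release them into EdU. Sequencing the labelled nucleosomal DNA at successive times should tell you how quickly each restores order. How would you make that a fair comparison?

You might say, "Label them identically." But a dose that wild type handles well may activate the mutant's checkpoint and wreck its S phase. Although the evidence is qualitative, you could end up calling label stress an assembly defect.

So first release each strain with and without EdU. Watch DNA content by flow cytometry, and check Rad53 phosphorylation if you can. If the label changes nothing, proceed. If it upsets either strain, lower the exposure and check again, or label both with heavy isotopes.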